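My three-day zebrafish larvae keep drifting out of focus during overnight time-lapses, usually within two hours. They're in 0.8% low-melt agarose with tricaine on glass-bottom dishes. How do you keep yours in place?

Drift within two hours is most often thermal settling, with soft agarose a close second. I'd use 1 to 1.2% agarose and let the mounted dish sit on the warmed stage for 45 to 60 minutes before setting focus.

To find the cause, compare the larva with a mark or beads on the glass.

- If both drift, it's the microscope. Preheat the enclosure to 28.5°C for two to three hours, clamp the dish and use hardware autofocus if available.
- If only the larva shifts smoothly, it's sinking or the gel is lifting. Remove carried-over water, hold the larva against the glass as the agarose sets, and spread the gel to the well's edge. Wait 15 minutes before gently adding medium.
- If it jumps, anaesthesia is too light. Use fresh, buffered tricaine at 160 to 200 mg/L in both gel and medium, and keep the lid on to limit evaporation.

Larvae also grow overnight, so add 30 to 50 µm of margin at each end of the stack and register afterwards with Correct 3D Drift in Fiji. Freeing the tail tip reduces buckling. Mount several larvae, and check their circulation in the morning.

If they still wander, lay them in moulded agarose grooves under a thin agarose cap, or use software tracking to follow them.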